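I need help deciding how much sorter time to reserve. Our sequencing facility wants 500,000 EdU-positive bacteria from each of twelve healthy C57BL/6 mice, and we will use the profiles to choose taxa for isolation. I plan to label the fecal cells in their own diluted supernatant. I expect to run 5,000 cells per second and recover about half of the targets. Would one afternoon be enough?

The booking depends on the labeled fraction, and in supernatant alone that will be essentially zero. A longer session will not rescue it.

First, mix the supernatant 1:1 with reduced BHI containing hemin. This yields a sortable population, with labeling near that of pure broth. Incubate washed cells in it anaerobically with 20 µM EdU for three hours at 37°C, beside no-EdU controls. Fix, click and counterstain the DNA.

Next, measure the fraction in these mice, since it varies between cohorts. Subtract the clicked no-EdU background from the positives and divide by all DNA-stained cells. Then calculate:

Time = target cells ÷ (labeled fraction × event rate × recovery).

Assuming a fraction of 0.10 purely for illustration, 500,000 ÷ (0.10 × 5,000 × 0.5) gives 2,000 seconds per mouse. Twelve mice would need nearly seven hours before setup.

Rank your isolation candidates by enrichment over the whole incubated community, and don't dismiss unlabeled taxa as dormant, because some grow without labeling. Switch to the mixture now, and book once you have measured the fraction.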